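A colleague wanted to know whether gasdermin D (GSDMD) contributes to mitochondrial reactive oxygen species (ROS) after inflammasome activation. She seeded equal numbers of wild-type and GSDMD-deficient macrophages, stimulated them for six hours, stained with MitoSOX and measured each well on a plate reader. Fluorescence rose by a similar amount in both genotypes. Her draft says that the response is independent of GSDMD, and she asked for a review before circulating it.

The conclusion does not follow yet. A well's fluorescence is roughly the number of retained cells times the signal per cell. Wild-type macrophages rupture during pyroptosis and stop contributing, while knockouts persist. Losing half the wild-type cells would conceal a twofold difference.

She should repeat the assay with and without glycine, which suppresses rupture while leaving GSDMD pores active. Simply reading earlier could miss the response, and selecting cells that exclude a viability dye would discard those with open pores.

1. Plate both genotypes, unstimulated and stimulated, each with and without glycine. Include blanks and wells for complete lysis.
2. Add 5 mM glycine an hour before stimulation, and keep it present through staining, washing and reading.
3. Before staining, measure supernatant lactate dehydrogenase (LDH). Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated). The comparison depends on glycine lowering wild-type release to about the knockout level. If it does not, shorten or weaken the stimulation.
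4. At the endpoint, load 2 µM MitoSOX for 30 minutes at 37°C, wash gently and read in imaging buffer at 510/580 nm.
5. Subtract blanks and divide by the unstimulated value for the same genotype and glycine condition. Test the genotype-by-glycine interaction by two-way ANOVA across independent experiments.

She should also confirm comparable cell counts, an unchanged baseline with glycine, and a smaller response with 20 µM MitoTEMPO added an hour before stimulation. Protected cells can still be leaky and have depolarized mitochondria, so some wells need imaging for nuclear dye.

A wild-type excess that appears with glycine would support a GSDMD contribution hidden by lysis, though it would not prove direct mitochondrial damage. Equal signals with matched LDH release would argue against a large contribution at that time. Evidence for this approach is limited, so she must verify protection with her own trigger.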